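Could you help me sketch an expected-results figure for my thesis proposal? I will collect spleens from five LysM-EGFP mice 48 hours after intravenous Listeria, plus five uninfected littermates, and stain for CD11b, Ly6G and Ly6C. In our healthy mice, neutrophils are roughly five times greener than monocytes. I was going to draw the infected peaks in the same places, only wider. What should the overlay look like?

Your 48-hour harvest falls within established infection, when splenic neutrophils and inflammatory monocytes express similar levels of EGFP. Draw the infected curves almost on top of each other, and keep the fivefold gap for the littermates. Widening alone assumes that lysozyme promoter activity stays put, although activation and the arrival of less mature cells can shift it.

Label the sketch as qualitative. The supporting evidence is slim, so don't promise an overlap percentage or say which peak will move.

To test the prediction, run all ten spleens at one set of voltages. From the CD11b-positive gate, select Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, and only then display EGFP. Plot each animal's neutrophil median divided by its monocyte median, expecting a drop from about five toward one. Separated control peaks and clean antibody gates after infection would argue against a gating problem. Comparing each cell type with its littermate baseline will reveal whether monocytes brightened, neutrophils dimmed, or both.

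If the overlap is confirmed, describe any cells identified only by green fluorescence at this stage as myelomonocytic.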